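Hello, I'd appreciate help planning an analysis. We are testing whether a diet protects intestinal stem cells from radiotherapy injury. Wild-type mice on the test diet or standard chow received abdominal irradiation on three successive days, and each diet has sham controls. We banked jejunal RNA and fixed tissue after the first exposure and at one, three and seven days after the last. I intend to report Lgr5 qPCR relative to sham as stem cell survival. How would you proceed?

Before calling that ratio survival, find out whether Lgr5 follows cell number in your tissue. Bulk signal combines how many cells express the gene with how strongly they express it, and injury can change both.

The stomach shows how large the error can be. In Lgr5-DTR mice, corpus Lgr5 can sit at control levels a day after three daily toxin doses, although intrinsic factor staining shows hardly any chief cells. Survivors apparently upregulate it in response to stromal Rspo3. The evidence is narrow, results vary by lab, and some injuries do lower Lgr5, so your jejunum needs its own check.

1. Choose a readout independent of Lgr5. Intrinsic factor won't serve in the intestine, but OLFM4 protein marks mouse small intestinal stem cells. Lgr5 in situ hybridization is unsuitable for this role because it also detects induced transcripts.
2. Stain matched jejunal segments for OLFM4 and Ki67 at every time point.
3. Count basal OLFM4+ cells per well-oriented crypt, blind to diet. Multiply by crypts per millimeter so that vanished crypts are accounted for.
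4. For each animal, calculate loss as 1 − (positive cells per millimeter ÷ the mean for shams on that diet).
5. Examine the histology for missing slender cells between the Paneth cells, because OLFM4 expression can change too.
6. Plot Lgr5 and the counts, both relative to sham, across time for each diet separately. This is the deciding comparison, since a diet that boosts Lgr5 per cell could look protective without saving any cells.
7. Judge protection mainly from the early harvests. Later counts include regeneration, which Ki67 will help you recognize.

If transcripts and counts fall and recover together on both diets, qPCR is a reasonable proxy for this regimen. If Lgr5 holds up while cells disappear, use the counts as your endpoint and report Lgr5 simply as expression.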